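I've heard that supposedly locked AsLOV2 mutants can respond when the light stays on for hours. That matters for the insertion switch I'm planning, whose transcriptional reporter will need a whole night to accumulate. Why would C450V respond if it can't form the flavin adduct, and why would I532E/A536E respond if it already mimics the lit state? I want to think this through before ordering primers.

The usual approach is to infer a mutant's state from its design, but a design doesn't guarantee fixed output. With AsLOV2 inserted in Gal4-VP64 in HEK293T-derived cells, both mutants change expression roughly twentyfold after a night of blue light. Wild type changes over a hundredfold, and Q513L doesn't respond. The picture varies between labs, so I'll have to find out whether my switch shares it.

I532E/A536E probably keeps switching because destabilizing the Jα helix only partly imitates the lit state. For C450V, one possibility is that light still alters the domain's conformation without the cysteine-flavin adduct. Another is local damage from excited flavin. That seems less likely, as long linkers largely remove even the wild-type domain's effect.

Fortunately, I can choose a control without deciding between those explanations.

First, I'll order primers for both Q513L and C450V, using full-length phototropin numbering. I'll include I532E/A536E only if I need a lit mimic, and regard it as a partial shift in darkness.

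Second, I'll run the mutants, the parent and the host protein without AsLOV2 together, in darkness and at my actual intensity for the whole night. A brief exposure wouldn't answer my question. I'll keep the reporter out of saturation and subtract autofluorescence.

Third, I'll examine the protein without AsLOV2. If it responds, light is reaching my readout independently of the domain. If it is steady and a mutant responds, that mutant fails, whether through switching or damage.

Fourth, I'll look for a dark/light ratio near one together with absolute output matching the parent's in darkness. Q513L gets no exemption, since a broken protein is flat too. If my switch is off in the dark, I'll also verify that the mutant is expressed.

I'll adopt whichever dark mimic meets those requirements. If neither does, I won't describe either as locked.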